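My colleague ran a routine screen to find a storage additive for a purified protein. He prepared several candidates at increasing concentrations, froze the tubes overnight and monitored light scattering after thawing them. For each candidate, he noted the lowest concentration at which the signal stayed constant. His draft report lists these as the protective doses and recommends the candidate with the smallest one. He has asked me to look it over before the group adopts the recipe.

Post-thaw scattering is recorded after the freezing damage has happened, and it is dominated by the largest particles present. A tube in which nearly all the protein is insoluble can therefore give a constant signal, provided the clumps grow no further. His table shows where growth stops, and it establishes no rescue, even partial.

I would ask him to repeat the freeze and centrifuge every thawed sample under the same conditions. The fraction lost is 1 − A/A₀, with A the protein absorbance left in the supernatant and A₀ that of a never-frozen control. The protective dose is the one at which this fraction reaches zero, and ranking on it may reorder his candidates.

Sugars, polyols and cyclodextrins should span well under 1 mM up to tens or hundreds of millimolar. Polysorbate 80 belongs around 0.2–0.8 mM. Small doses sometimes help, so none should be accepted or dismissed by size alone.

His report should state the spin conditions, because gentle spins can leave aggregates suspended. The winning recipe also needs separate checks of folding and function.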